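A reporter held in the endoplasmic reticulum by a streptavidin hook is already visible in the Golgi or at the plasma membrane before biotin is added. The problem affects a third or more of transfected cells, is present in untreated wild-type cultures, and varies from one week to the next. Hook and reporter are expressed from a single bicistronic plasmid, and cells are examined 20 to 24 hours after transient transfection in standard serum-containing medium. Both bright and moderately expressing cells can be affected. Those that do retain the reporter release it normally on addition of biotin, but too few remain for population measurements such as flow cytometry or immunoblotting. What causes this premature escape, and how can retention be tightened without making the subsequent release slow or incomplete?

The likeliest cause is biotin in the medium, which occupies the hook as it is made. That fits the weekly variation and escape in moderate expressers. Serum contributes variable amounts, and RPMI and F-12 contain biotin, whereas standard DMEM does not.

From transfection onward, use DMEM with 10% dialysed serum, or one tested lot of ordinary serum with about 0.1 µM avidin as a scavenger. RPMI contains enough biotin to overwhelm that dose. To release, wash two or three times with warm, avidin-free medium and add 40 to 80 µM biotin, since leftover avidin mops up the trigger. Avoid switching to a tighter-binding tag, which can slow release.

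The second possibility is too little hook. Expression downstream of an IRES is usually weaker, so put the hook first, or cotransfect extra hook plasmid at about 1:1. Keep the excess modest and examine cells at 14 to 16 hours, before the reporter overloads retention.

To distinguish these, compare current medium, low-biotin medium, extra hook and both changes in one transfection. Score leakage before biotin and export at 20 and 60 minutes, then choose the mildest condition that holds. Keep biotin stocks away from routine culture reagents, because trace carryover matters.

If leakage persists, make a stable hook line, introduce the reporter by low-dose lentivirus and sort for modest expression.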